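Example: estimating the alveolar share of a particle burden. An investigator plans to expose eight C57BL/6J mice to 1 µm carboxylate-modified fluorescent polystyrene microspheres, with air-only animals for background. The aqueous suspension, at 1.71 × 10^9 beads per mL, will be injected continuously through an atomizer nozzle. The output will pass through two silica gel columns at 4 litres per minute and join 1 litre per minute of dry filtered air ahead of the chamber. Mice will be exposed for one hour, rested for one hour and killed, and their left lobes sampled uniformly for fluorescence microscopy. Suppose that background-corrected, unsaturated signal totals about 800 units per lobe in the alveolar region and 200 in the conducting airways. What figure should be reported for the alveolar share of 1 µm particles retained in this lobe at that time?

Report an alveolar share of about 80%, calculated as 800 / (800 + 200).

The signal is background-corrected and unsaturated, so it scales with bead number, and uniform sampling gives each compartment its proper weight.

Calling this a result for 1 µm particles assumes that the beads were not mostly inhaled as large clumps. Beads sharing a droplet will dry together, so it is worth estimating how often that happens. The droplet size is not given, but fine atomizers typically deliver droplets a few micrometres across. A 5 µm droplet holds about 6.5 × 10^-11 mL, or roughly 0.1 bead at this concentration. Most such droplets are empty, and about 95% of the occupied ones contain a single bead. Even a 10 µm droplet averages only about one bead, and much coarser drops tend to be lost before reaching the chamber.

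An occasional doublet has an aerodynamic diameter of only about 1.2 µm and deposits much like a single bead. Collisions in the air add little, since even at a generous 100,000 particles per cm³, coagulation takes hours, whereas the chamber air is continually replaced. The carboxylate charge also helps keep beads apart in the suspension. Clumping is therefore too limited to shift the share appreciably.

Thus, one hour after exposure ends, about 80% of the burden retained in the left lobe is alveolar and 20% is in the conducting airways.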